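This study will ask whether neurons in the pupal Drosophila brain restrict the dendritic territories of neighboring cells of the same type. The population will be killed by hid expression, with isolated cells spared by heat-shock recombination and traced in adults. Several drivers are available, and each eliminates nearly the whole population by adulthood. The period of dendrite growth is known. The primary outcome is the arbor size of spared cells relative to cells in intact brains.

Driver selection will rest on loss measured during dendrite growth. Adult ablation is an inadequate criterion because Hid accumulation, death and clearance can together take days. Roughly half the membrane signal may persist more than two days after onset, potentially providing contact cues, even if almost none reaches adulthood. This planning figure has a narrow basis in one cell type and will be checked as follows.

1. We will compare drivers with different onsets, including one active at least 36 hours before growth begins. Heat shocks will fall after the cells emerge and before driver activation. We will allow extra dissections for early drivers, which may yield fewer isolated survivors.

2. Each driver will express membrane GFP with or without hid. Counterstained brains will be imaged at the beginning, midpoint and end of growth, and in adults.

3. For each brain, we will compute R = mean GFP / mean neuropil counterstain within the same anatomical region and depth. Loss will equal 1 − mean R(ablated) / mean R(control), with controls matched for driver and stage. Scaling to adult controls will serve only for plotting, since it confounds removal with developmental changes in expression.

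4. The primary analysis will use the driver leaving the least material during growth, provided that neuropil layering and input targeting remain normal. Equal adult loss will not be treated as evidence that drivers are interchangeable.

5. Arbor size will also be compared across drivers. A larger effect with earlier removal will suggest masking by persistent neighbors, although driver strength may differ along with onset. Any unchanged feature will be described as independent of neighbors only over the interval when they were largely gone.

Residual GFP will be reported as living cells and debris combined. Any attribution to slow death or slow clearance will require soma counts or caspase staining.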